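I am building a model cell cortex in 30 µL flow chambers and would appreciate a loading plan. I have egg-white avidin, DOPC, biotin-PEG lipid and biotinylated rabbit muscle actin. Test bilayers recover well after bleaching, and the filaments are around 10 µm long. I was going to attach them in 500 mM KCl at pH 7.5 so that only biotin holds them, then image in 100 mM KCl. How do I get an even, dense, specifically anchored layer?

The most important change is to load at 50 mM KCl. Avidin is positively charged at your pH and pulls negatively charged actin close enough for biotin to bind. Salt screens this pull, so 500 mM risks a sparse layer despite biotin's affinity.

1. Form bilayers with about 0.1 mol% biotin-PEG lipid. Prepare phalloidin-stabilised filaments with one biotinylated monomer in six.
2. Saturate the bilayers with avidin and rinse into 50 mM KCl at pH 7.5. Should you need high salt, use neutravidin, which works at 50 mM or 1 M, or native streptavidin at 0.5–1 M.
3. Block the linker in one chamber with excess free biotin, then treat it like the others. This is your test of specificity.
4. Deliver filaments through a cut tip to give 10–100 nM actin. Stronger suspensions tend to land as tangles.
5. Wait about ten minutes and add more, continuing until density levels off. Two to five additions usually suffice.
6. Rinse with 150–300 µL of loading buffer.
7. Examine the surface in both TIRF and widefield, during loading as well as afterwards. Stationary TIRF lines are fully attached, while dots may be filaments waving from a single anchor. If filaments hover over bare avidin, check the salt and lower it before adding actin. Hovering over a dense layer means it is saturated.
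8. Inspect the blocked chamber. If it retains many filaments, rebuild with neutravidin, since dense coverage on avidin can include purely electrostatic attachment.
9. Exchange into your 100 mM imaging buffer and measure coverage again, because attachment to avidin can respond to salt changes.

These recommendations rest on mostly qualitative imaging at 50 mM and 1 M, without controls establishing biotin specificity. The outcome at 500 mM is therefore uncertain. To explore it, load paired blocked and unblocked chambers at 50, 150 and 500 mM.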